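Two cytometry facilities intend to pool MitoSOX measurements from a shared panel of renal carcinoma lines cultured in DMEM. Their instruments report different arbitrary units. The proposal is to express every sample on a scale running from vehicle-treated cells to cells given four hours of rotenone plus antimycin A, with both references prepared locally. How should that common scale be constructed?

Write a facility's reading as F = b + gS, where b is background, g is gain and S is cellular dye signal. For vehicle V and positive reference P, the score

Z = (F − V) / (P − V)

cancels both b and g. It is stable only if P − V comfortably exceeds noise.

Ordinary DMEM can defeat that requirement. In some renal carcinoma lines, the inhibitors leave P close to V when glucose is supplied. Omitting glucose lifts P substantially while scarcely moving V. The starting choice is thus a glucose-free pair: vehicle, and 0.5 µM rotenone plus an unusually high 100 µM antimycin A.

The references must also behave alike at both sites, and this response is not consistent across laboratories. Each facility should therefore run both four-hour treatments with and without glucose, stain with 5 µM MitoSOX for 30 minutes, wash with PBS, and take medians after excluding dead cells with a near-infrared dye.

Adopt ordinary DMEM if both sites obtain clear separation in it. Otherwise, anchor the scale to the glucose-free pair once both reproduce its shift.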